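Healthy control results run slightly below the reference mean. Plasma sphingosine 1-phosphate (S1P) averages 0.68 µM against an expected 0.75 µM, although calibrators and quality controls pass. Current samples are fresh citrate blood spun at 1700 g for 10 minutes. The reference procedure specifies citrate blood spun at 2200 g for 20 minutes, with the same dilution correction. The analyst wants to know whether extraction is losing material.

S1P in citrate plasma can fall and then rise as spinning intensifies. Moderate spins can remove platelets, while 20 minutes at 2000 g or more may release a little from red cells. A small shortfall therefore need not indicate extraction losses.

Count platelets in both preparations, because removal is laboratory-dependent. Consider this explanation only if both counts are low. Since the rise is not seen everywhere, confirm it by splitting fresh donor blood between procedures. Multiply the reference mean by exp(mean(ln(current/reference))), and investigate extraction if a gap remains.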